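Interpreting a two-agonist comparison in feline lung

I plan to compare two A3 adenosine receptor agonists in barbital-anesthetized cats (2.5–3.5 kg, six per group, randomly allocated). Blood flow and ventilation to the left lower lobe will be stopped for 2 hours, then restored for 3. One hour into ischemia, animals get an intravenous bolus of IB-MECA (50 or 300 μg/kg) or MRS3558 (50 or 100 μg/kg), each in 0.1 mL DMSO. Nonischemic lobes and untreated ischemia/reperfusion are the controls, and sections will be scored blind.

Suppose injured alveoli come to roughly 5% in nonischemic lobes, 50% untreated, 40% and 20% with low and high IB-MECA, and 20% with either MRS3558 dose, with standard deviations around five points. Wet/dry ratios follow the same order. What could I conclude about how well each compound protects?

Your untreated group differs from the treated groups in receiving no DMSO, which scavenges hydroxyl radicals and could itself soften reperfusion injury. However, 0.1 mL in a 3 kg cat is only about 37 mg/kg, well below the hundreds of milligrams to grams per kilogram usually associated with such protection. Your design also limits what it could explain. Every treated cat receives the same volume, yet low-dose IB-MECA leaves 40% of alveoli injured. Unless that dose is actively harmful, the vehicle accounts for at most about 10 points, whereas it would need to supply 30 to explain the best results. The 20-point differences between treated groups cannot come from the vehicle, and they are large against a standard error of about three points for a difference.

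The other risk is reading the shared 20% as proof of equal maximal efficacy. MRS3558 appears to have reached a plateau, but IB-MECA might improve further above 300 μg/kg, and the remaining injury might be damage that neither drug can reverse when given an hour into ischemia. This limits claims about their maxima without affecting the comparison at the doses tested.

You could conclude that both compounds protect substantially, with the wet/dry ratios supporting the histology. High-dose IB-MECA and either dose of MRS3558 reduce injured alveoli from 50% to 20%, removing about two-thirds of the injury above the nonischemic baseline. MRS3558 is the more potent in this model, achieving at 50 μg/kg what IB-MECA achieves at 300 μg/kg, and their molecular weights are too similar to explain that. Report this as matching protection at one-sixth of the dose, since a true potency ratio would need fuller curves, including lower MRS3558 doses. Only the modest benefit of low-dose IB-MECA would need a vehicle group before you could credit it firmly to the drug.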